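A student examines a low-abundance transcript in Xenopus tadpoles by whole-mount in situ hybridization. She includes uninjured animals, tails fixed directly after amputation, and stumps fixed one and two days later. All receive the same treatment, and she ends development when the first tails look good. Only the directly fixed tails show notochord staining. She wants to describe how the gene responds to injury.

**1. The usual approach is to treat all samples alike and compare their color. Why does that fail here?**

Equal treatment does not give equal access. The notochord is hard for reagents to enter unless it has been cut open, and wound epithelium closes that route within a day. Even a constantly expressed gene can thus seem absent, then induced, then repressed. Stopping when the easiest sample is ready makes false negatives especially likely.

**2. How should she repeat the experiment?**

Above all, she should establish conditions on the healed stumps. She digests these with proteinase K for 15 minutes, piloting concentration and temperature from a starting point of 10 µg/mL at room temperature. The aim is notochord signal with the wound epithelium and blastema preserved. She gives every wash in PBS with 0.2% Tween 10 minutes. She then develops in BM Purple with levamisole for approximately 24 hours, stopping sooner if matched sense controls darken. An empty notochord after a few hours settles nothing.

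Directly fixed tails serve as positive controls under her ordinary protocol. Some should also go through the longer version for comparison, although they may saturate.

**3. What must she check before interpreting the new pattern?**

Sense probes show background and trapping but say nothing about failed entry. To test access, she fixes uninjured tadpoles and only then cuts their tails. Antisense-specific signal in those notochords means that the transcript preceded injury.

She should verify apparent rises or falls with a reporter line or hybridization on sections. Slicing a previously stained whole mount cannot bypass the barrier. Quantitative RT-PCR checks the overall trend, although stumps contain other tissues too.

The timings rest on limited qualitative evidence, and the contribution of each change is unknown. They can recover detection without making access equal, so she should not treat intensity across days as abundance.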